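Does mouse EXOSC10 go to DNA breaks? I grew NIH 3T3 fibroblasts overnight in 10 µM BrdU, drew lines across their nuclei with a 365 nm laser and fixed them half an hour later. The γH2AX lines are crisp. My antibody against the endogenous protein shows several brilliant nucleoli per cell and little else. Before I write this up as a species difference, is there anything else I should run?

Best answer: Repeat it with 40 nM actinomycin D, added one hour before the laser. Those brilliant nucleoli dominate your images and probably hold most of the protein that could reach the damage, so real recruitment can look negative. A low dose preferentially inhibits RNA polymerase I, which lets EXOSC10 spread into the nucleoplasm.

The support for this is qualitative and comes from HeLa cells, so pilot it in your fibroblasts. Titrate around 40 nM without irradiation, and choose the lowest concentration that dims the nucleoli and brightens the nucleoplasm. More drug can backfire, because recruitment appears to need polymerase II, which high doses also inhibit. Ethynyl uridine labelling will tell you whether nucleoplasmic transcription survives.

Then irradiate with the drug still present, fix at 30 minutes and count the percentage of γH2AX lines containing EXOSC10. Use 20–30 cells per preparation in three experiments. Include an irradiated dish without drug, plus a drug-only dish to check background γH2AX, since actinomycin D intercalates into DNA. Hold off on the species claim until then.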